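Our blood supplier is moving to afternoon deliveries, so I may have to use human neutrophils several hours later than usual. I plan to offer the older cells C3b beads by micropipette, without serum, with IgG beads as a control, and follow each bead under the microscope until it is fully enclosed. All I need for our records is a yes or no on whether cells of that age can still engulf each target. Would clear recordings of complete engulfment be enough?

Yes. Watching a cell take a bead all the way in establishes that it can do so.

Pipette observations become misleading when similar engulfment of C3b and IgG beads is taken to mean that equal shares of bound beads get inside. In suspension the C3b share is smaller, and comparing those shares calls for quenching the external beads. You are asking only whether engulfment is possible. Even if firm contact or a generous coating helps it along, a completed event answers that question.

Hold the cells for the longest delay you anticipate, under your normal storage conditions. Present each type of bead to several cells and keep recording until the cup closes and the bead moves into the cell body. Focus through the cell to make sure that the bead isn't merely lying above or below it. If one target is never taken up, try the same beads on fresh cells before blaming the delay.

Enter a yes for each coating that you see completely engulfed, and file the recordings with it.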